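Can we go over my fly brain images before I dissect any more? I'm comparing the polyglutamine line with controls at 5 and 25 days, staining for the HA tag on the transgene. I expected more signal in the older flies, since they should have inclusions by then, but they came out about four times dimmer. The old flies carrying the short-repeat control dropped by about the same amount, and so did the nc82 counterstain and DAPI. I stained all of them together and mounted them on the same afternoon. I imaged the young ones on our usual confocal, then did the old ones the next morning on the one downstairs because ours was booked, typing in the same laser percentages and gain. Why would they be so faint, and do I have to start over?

The change of microscope is almost certainly the cause, and you shouldn't need to start over. HA in both genotypes, nc82 and DAPI all fell together, which points to something affecting the whole image. Laser percentage and gain don't transfer between instruments, because laser output, objectives, filters and detectors differ, and that can easily produce a fourfold difference. One night in mountant should make little difference if the slides were cold and dark.

To check, put a young and an old control slide on your usual confocal in one sitting, with identical settings. If nc82 and DAPI look comparable, you have your answer. Before that, look at the metadata for objective, pinhole and bit depth, since a file format difference alone can change the numbers.

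Then reimage all four groups on that microscope, ideally in one session and in mixed order. Let the lasers warm up, and set the HA channel on the brightest old polyglutamine brain so that inclusions don't saturate. Use brains you haven't scanned if you have spares, and keep the slides at 4°C in the dark until then. Don't rescale the existing images against nc82 or DAPI, as each channel differs between instruments in its own way, and nc82 can change with age.

If the old brains are still faint side by side, suspect fixation or penetration, especially if the signal fades toward the center. Only then would I dissect more, fixing both ages identically, removing the tracheae thoroughly and giving the primary two to three days.

Bear in mind that inclusions needn't raise total HA signal, because aggregation redistributes the protein and can bury the tag. Measure inclusion number, size and the fraction of signal in puncta within the same region, blinded, with each brain as one replicate. Your current images can already show whether the old polyglutamine brains have puncta that the controls lack.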